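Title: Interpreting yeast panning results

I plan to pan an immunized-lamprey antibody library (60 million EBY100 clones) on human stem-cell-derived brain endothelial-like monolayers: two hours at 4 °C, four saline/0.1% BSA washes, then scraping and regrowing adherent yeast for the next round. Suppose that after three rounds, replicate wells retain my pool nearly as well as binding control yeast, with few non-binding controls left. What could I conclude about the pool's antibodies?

Let's ask what separates our pool from the non-binding control besides its antibodies. It has been through three rounds of selection and regrowth, so an inherited tendency to stick wouldn't cancel in that comparison.

Could sticky mutants explain the result? They would need to take over much of the pool. EBY100 normally adheres poorly to these kinds of monolayers, and a mutation giving wash-resistant attachment should be rare. Those mutants would compete with binders already present in an immune library, each helped by tens of thousands of displayed receptors per yeast. With only three rounds, real binders are much the likelier winners. Panning uninduced yeast would confirm this cheaply.

Our pool and the positive control may also differ in display level, and multivalent attachment lets even modest binders hold on. Similar retention therefore doesn't imply similar affinity.

We can reasonably conclude that the pool is strongly enriched for antibodies that bind something accessible on these monolayers, probably cell-surface antigens, though possibly some matrix. We can go on to sequence and test individual clones. We don't yet know their diversity, affinity, specificity for brain endothelium or ability to cross it.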